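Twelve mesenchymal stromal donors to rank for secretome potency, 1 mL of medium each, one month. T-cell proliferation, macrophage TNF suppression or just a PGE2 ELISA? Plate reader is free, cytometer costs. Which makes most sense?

Macrophage TNF suppression makes most sense. It measures function, fits your volume and runs on the plate reader. T-cell suppression is often weak with conditioned medium alone, and PGE2 captures only one mechanism.

Seed about 50,000 THP-1 cells per well in 96-well plates, differentiate with 25 ng/mL PMA for 48 hours, and rest them for a day. Add conditioned medium at 50, 25 and 12.5% in 100 µL, then 10 ng/mL LPS an hour or two later. Collect at 6 to 18 hours for TNF ELISA. Duplicates use 175 µL per donor per run, so three independent runs leave over 400 µL.

Spend week one piloting with spare medium, and switch to primary monocyte-derived macrophages if suppression is weak. Include unstimulated cells, LPS with matched unconditioned medium, and dexamethasone. Keep all twelve donors on each plate, and aliquot the samples at first thaw.

Rank by mean suppression across dilutions, accounting for MSC number at harvest, and check viability so toxicity doesn't pass for potency. Expect high, middle and low groups rather than twelve distinct ranks.

Use the leftovers for PGE2, as supporting evidence or a fallback. I'd only lead with T cells if your intended application is T-cell driven, in which case a BrdU ELISA avoids the cytometer.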